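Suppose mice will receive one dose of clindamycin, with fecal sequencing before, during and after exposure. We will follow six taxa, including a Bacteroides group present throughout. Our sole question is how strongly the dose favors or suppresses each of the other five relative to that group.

Reads reflect abundance divided by total load, so taxon-to-Bacteroides read ratios cancel the total. Subtracting the two taxa's Lotka-Volterra equations gives

log-ratio slope = growth difference + load × interaction terms + (bᵢ − bᵣ)u,

where u marks exposure and bᵢ − bᵣ is the relative drug effect.

Treating load as constant would be a concern if we wanted growth rates, which, on sparse evidence, can disagree wholly with absolute fits when load swings. We want only bᵢ − bᵣ, the class that agrees best. Fit the usual ridge log-ratio model and report effects that stay stable on routine refitting, relative to Bacteroides.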